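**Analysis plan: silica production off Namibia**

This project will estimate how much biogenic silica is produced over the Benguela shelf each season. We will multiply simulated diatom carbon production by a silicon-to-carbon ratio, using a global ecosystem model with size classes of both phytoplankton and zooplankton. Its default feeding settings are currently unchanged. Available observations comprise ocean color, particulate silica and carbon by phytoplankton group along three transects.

Before converting anything to silica, we will replace any low-prey refuge common to all grazers. Such a refuge can hand coastal waters to picoplankton and suppress diatoms without spoiling chlorophyll, which would bias silica production low.

Each grazer will instead respond only to preference-weighted prey exceeding 0.012·V^0.27 mmol C/m³, V being its volume in µm³. Small cells will thus stay grazed while larger ones build up.

Because this relationship is unconfirmed here, an otherwise identical run will use one shared threshold. Group carbon along the transects will decide between them.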